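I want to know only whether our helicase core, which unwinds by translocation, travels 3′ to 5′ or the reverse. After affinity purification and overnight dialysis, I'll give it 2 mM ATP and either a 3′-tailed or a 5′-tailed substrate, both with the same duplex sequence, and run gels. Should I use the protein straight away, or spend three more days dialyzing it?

Unequal duplex stability is the usual worry, but your matching sequences take care of that.

You are also adding fuel to a protein that may have brought some, and a built-in supply makes any addition seem less important. A truncated core can apparently keep enough nucleotide through overnight dialysis to unwind DNA without added ATP. That misleads people when they ask whether ATP is required, or how much it helps.

You're asking about direction. Your core may well carry nucleotide, but the motor travels the same way wherever its ATP came from, and both substrates get the same enzyme.

Use it straight away. Run matched time courses, and assign 3′-to-5′ movement if the 3′-tailed substrate is the one unwound, or the reverse if it's the 5′-tailed one.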